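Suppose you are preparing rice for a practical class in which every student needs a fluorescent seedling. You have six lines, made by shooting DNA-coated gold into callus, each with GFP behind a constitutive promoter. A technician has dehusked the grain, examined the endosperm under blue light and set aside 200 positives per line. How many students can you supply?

You cannot say yet, because the technician scored a tissue that never becomes part of the plant. Endosperm and embryo normally receive the same inserts, but one can express them while the other stays silent. Calling a promoter constitutive does not change that.

For bombarded wheat, think of nine expressing seedlings per ten positive endosperms, with many lines near ten and a few at zero. A textbook 3:1 ratio in endosperm offers no guarantee. Whether rice loses the same share is uncertain, so we measure it, line by line.

Split a sample of grains, including some of the rejected dark ones. Note each endosperm's score, grow its embryo half for several days, and write the seedling's score beside it. Among positive endosperms, call the fluorescent seedlings a and the dark seedlings b. Your remaining N positives should supply N × a/(a+b) students, before germination losses.

Keep all six lines until you have that fraction for each. Then sow the dependable ones, and inspect the seedlings themselves before class.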